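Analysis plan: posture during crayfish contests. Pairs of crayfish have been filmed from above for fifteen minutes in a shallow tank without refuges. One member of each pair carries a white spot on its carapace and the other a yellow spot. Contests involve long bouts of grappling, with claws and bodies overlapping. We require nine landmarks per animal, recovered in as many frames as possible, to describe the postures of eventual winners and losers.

Both crayfish will be tracked in one single-animal DeepLabCut project (`multianimal=False`). Its 18 body parts will encode identity, as in `white_rostrum` and `yellow_rostrum`, with no skeleton links between opponents. Every part will therefore be predicted throughout a grapple. Multi-animal mode tends to lose points when assembling entangled bodies, and further annotation does little to restore them.

We will annotate both animals in each training frame, sample grappling generously, and add batches of about 200 frames until held-out performance plateaus.

Because support for this approach is modest and comes mainly from mice, we will also train a multi-animal model on identical annotations. Both will be scored on withheld contact and non-contact scenes. A correct point must match the individual and landmark and lie within 3 mm of the manual label. Selection will rest on correct points divided by all manual points. Correct points divided by predictions, which overlooks omissions, will be secondary.

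Position, landmark and identity errors will be reported separately. Abrupt jumps and implausible body lengths will be flagged, and intervals with either animal absent excluded.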